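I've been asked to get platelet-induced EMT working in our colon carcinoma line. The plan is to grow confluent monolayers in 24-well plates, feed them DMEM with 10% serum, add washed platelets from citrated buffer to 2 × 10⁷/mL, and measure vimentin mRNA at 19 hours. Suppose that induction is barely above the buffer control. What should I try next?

My stimulus is itself something that gets triggered, and I'm moving it from a liquid that keeps it quiet into one chosen for other cells. Anything handled like that may go off on entry, leaving less to deliver at its target. The target then looks insensitive.

Here the platelets leave citrate and meet about 1.8 mM calcium. That can blunt induction, probably because they activate before reaching the monolayer, so I could write off a responsive line. Thrombin would bypass the tumor-triggered activation that I want to study.

Before changing the serum or platelet dose, then, I'll titrate EGTA at 0, 1, 1.5, 2, 2.5 and 3.5 mM, adding it immediately before the platelets. Each dose gets buffer, platelet and TGF-β (20 ng/mL) wells. I can't reason my way to the optimum: about 2 mM can strengthen vimentin induction in DMEM, but more than 3 mM can nearly abolish it, and the evidence is thin. I'll keep the dose that gives the most platelet induction while leaving baseline expression, the TGF-β response and attachment unchanged.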